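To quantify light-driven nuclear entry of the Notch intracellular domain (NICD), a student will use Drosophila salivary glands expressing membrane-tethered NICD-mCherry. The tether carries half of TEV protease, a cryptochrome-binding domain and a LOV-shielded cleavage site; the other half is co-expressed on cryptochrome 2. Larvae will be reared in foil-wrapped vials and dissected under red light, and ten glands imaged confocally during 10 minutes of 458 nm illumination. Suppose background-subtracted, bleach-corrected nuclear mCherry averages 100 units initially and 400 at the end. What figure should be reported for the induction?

The starting value deserves a look, because split TEV can reassemble and cut in the dark, and the glands have been expressing it for a long time before imaging. Some of those 100 units could be NICD that has already been released. Your construct has two safeguards, though: bringing the halves together efficiently needs light, and so does exposing the cleavage site. Foil and red-light dissection keep both largely off.

To undermine the result, leak would have to consume most of the tethered pool or fill the nucleus before you began, and a fourfold rise in ten minutes argues against either. Any smaller leak is already included in your measured baseline. It would matter for a claim that Notch signalling is completely off in darkness, but it doesn't invalidate the increase.

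Some baseline signal could also be out-of-focus membrane fluorescence, which would make the ratio conservative. That should be small in confocal sections through the middle of these very large nuclei. Take the first frame with only the mCherry excitation line, around 561 nm, which does not appreciably activate either photoreceptor.

I would report a fourfold increase in nuclear NICD-mCherry over the pre-illumination baseline after 10 minutes of 458 nm light (400/100, equivalent to a 300% increase). Calculate the final-to-initial ratio for each gland and give the mean and confidence interval across the ten, which may differ slightly from the ratio of the group means.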